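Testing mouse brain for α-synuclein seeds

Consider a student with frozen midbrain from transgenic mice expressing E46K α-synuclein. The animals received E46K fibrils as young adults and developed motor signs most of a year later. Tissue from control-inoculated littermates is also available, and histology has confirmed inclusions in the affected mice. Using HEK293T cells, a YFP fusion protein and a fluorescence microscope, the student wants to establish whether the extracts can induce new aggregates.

Fluorescent puncta arise when a seed enters a cell and recruits the tagged protein into a growing aggregate. The reporter must therefore be able to take on the seed's fold. It probably must also do so quickly, because each daily division shares the aggregates between two cells. A slow strain could thus fill nondividing neurons with inclusions yet leave a perfectly matched E46K reporter blank. A long incubation hints at such a strain, although low titer also delays disease.

The student should use full-length α-synuclein–YFP containing E46K for compatibility together with A53T to accelerate aggregation. About four days after adding extract, the signal is calculated as total aggregate fluorescence divided by cell number. It is then compared with the signal from littermate control tissue in the same line. A working reporter may give something like ten times background, with wide variation among animals.

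This kinetic account remains a hypothesis, and the remedy may not extend to other mutations. Running the single and double mutants side by side on the histologically confirmed tissue will show whether it works here.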